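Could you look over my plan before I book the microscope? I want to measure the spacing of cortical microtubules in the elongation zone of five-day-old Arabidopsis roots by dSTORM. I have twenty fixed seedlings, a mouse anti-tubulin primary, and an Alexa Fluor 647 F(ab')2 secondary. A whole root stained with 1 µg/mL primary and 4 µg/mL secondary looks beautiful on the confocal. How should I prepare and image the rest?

Keep your primary at 1 µg/mL, but cut the secondary about a hundredfold. The cell wall restricts TIRF, so you must illuminate deeper, exciting out-of-focus dye on top of autofluorescence. At 4 µg/mL, that haze and overlapping blinks can leave no recognizable filaments, however good the confocal image looks.

Digest the walls lightly and treat with 1 mg/mL sodium borohydride for 20 minutes. After the primary, divide the seedlings among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary for three hours at 37°C, then wash and postfix. Record 20,000-30,000 frames at about 20 Hz, just below the critical angle, with beads for drift correction.

Choose the concentration with the best localization precision, calculated with background included, that still gives continuous filaments. Expect around 0.04-0.1 µg/mL. Haze calls for more dilution, while isolated blinks along broken filaments suggest overdilution or damage.

Results differ between labs, so confirm your choice before measuring spacing. Single microtubules should appear 50-60 nm wide, and neighbors about 70 nm apart should separate.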